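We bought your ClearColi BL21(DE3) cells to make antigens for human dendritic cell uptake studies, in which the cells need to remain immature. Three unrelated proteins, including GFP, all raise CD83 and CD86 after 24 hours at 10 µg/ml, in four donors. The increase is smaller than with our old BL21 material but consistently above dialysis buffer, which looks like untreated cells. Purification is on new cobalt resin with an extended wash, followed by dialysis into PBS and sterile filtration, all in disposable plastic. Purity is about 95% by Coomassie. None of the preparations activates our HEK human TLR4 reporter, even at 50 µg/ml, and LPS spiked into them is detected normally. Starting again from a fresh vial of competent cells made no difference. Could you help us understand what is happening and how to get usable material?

The most likely cause is bacterial lipoprotein activating TLR2, and I'd try polymyxin B resin first. ClearColi's modified LPS, lipid IVA, does not activate human TLR4, but the strain still makes lipoproteins, which can copurify at levels invisible on a gel. Your controls argue strongly against ordinary LPS, and three unrelated proteins behaving alike suggests a shared contaminant.

Polymyxin can strongly reduce this activity, possibly because lipoproteins follow lipid IVA onto the resin. Mix protein at 1 mg/ml with 200 µl of washed resin per mg for 8 hours at room temperature, then remove the beads and filter. Pilot with GFP, checking recovery.

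Compare treated and untreated samples at matched protein concentrations on THP-1 NF-κB reporters with added TLR4, MD2 and CD14, with Pam3CSK4 as the positive control. Reporters low in CD14 may detect Pam3CSK4 well yet respond weakly to these contaminants. To confirm the receptor, block TLR2 on your dendritic cells. Include an empty-vector mock purification, since dialysis buffer does not control for host material.

Removal may be incomplete. If so, repeat with fresh resin, or wash the cobalt-bound protein with about 50 column volumes of cold buffer containing 0.1% Triton X-114, then at least 20 without detergent. Follow with ion exchange or size exclusion. If activity persists, try two or three rounds of 1% Triton X-114 phase separation. Pilot this too and include a detergent-processed blank, as residual Triton harms cells.

If TLR2 is not involved, consider nucleic acids, suggested by an A260/A280 above about 0.7 and reduced by nuclease and a 1 M NaCl wash, or aggregates and peptidoglycan fragments, which size exclusion helps remove.

Accept batches only when CD83 and CD86 match buffer controls at 24 hours. Mammalian expression is the fallback, although a 30 to 120 minute uptake assay at 1 to 5 µg/ml may also limit maturation enough for your purposes.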